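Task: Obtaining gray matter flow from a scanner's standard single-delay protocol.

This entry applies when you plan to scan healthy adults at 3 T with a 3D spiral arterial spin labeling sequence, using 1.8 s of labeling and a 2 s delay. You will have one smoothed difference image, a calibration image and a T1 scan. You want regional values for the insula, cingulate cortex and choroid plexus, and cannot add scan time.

Check whether your partial volume software fits only gray and white matter. If so, it treats signal in cerebrospinal fluid (CSF) spaces as tissue flow, and a routine delay does not prevent this. Adding CSF lowers estimates beside sulci and ventricles, with changes of roughly 10% for cortex and 30% for plexus.

To add it, resample all three T1-derived fractions, p, to the difference image. Solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF for the signals, m, by least squares over 5 × 5 in-plane patches. Put mGM into your normal flow equation. This improves accuracy in idealized simulations, though less for single-delay perfusion.

If coefficients become erratic where a whole patch has almost no CSF, use two tissues there.

If you need blood–CSF exchange, do not take it from mCSF, which peaks prematurely. That requires a longer scan with echo times near 1.3–1.8 s.

If a regional conclusion changes when you refit without CSF, the difference does not identify the cause. Keep the term, verify segmentation, match the fraction maps' blur to the image, and report both results.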